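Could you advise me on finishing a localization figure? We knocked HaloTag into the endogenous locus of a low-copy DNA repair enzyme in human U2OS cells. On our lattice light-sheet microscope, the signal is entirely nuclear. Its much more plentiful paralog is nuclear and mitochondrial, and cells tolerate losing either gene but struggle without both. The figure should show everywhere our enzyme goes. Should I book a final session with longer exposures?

Spend that session comparing genetic backgrounds. A plentiful paralog doing the same job can keep one pool of your enzyme out of sight, and longer exposures may not uncover it.

Knock out the paralog in your tagged line and verify the loss. Image knockout and parental cells with identical labeling and settings, checking single planes against a mitochondrial marker. Separately, express the fusion from a strong promoter in wild-type cells.

If both manipulations reveal mitochondrial signal, targeting is supported, whereas overexpression alone is less convincing. Label each location with the conditions that revealed it.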